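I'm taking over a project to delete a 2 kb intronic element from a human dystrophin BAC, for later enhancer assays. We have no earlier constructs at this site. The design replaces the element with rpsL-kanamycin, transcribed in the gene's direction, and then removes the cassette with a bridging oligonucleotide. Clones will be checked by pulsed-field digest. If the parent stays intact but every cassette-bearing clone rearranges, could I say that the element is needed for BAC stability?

That step changes two things at once, since it takes a sequence out and puts a placeholder in. It's easy to overlook the placeholder because it will be gone by the end. Yet the cells have to live with it meanwhile, and a construct can be stable with an insert facing one way and unstable with it facing the other.

So the rearrangements could come from my cassette, as positioned, and have nothing to do with the missing 2 kb. I'd be crediting the element with a function it may not have, and giving up on a deletion that might be easy.

The precedent is human transthyretin, where this cassette yields stable intermediates only when it opposes the gene. No mechanism is established, and a single locus tells me little about this intron. It is enough to make me build both orientations in parallel, with identical 50-base arms so that they remove exactly the same DNA.

I'll check both junctions, retransform verified DNA, and compare digests and streptomycin sensitivity after regrowth. If either version is stable, the element is dispensable for stability, and I'll use that version for the oligonucleotide step. If both fail, I'll leave the question open, because both still contain the cassette.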